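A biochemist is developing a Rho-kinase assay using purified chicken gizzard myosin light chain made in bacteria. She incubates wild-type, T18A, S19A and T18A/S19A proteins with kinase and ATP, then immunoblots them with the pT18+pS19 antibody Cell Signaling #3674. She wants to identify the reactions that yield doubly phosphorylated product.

Ordinarily each band would be scored as two phosphates, but #3674 also binds blotted S19A carrying only pT18. Rho-kinase can modify either site, so wild type can acquire both phosphates, S19A only pT18, T18A only pS19, and the double mutant neither. It follows that wild type and S19A should give bands, although only wild type is doubly phosphorylated. Apparent specificity in native lysates or immunofluorescence cannot be carried across mutants or assays. Because this expectation comes from porcine cells, confirm on a Phos-tag blot that the S19A signal migrates with mono-phosphorylated wild type.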